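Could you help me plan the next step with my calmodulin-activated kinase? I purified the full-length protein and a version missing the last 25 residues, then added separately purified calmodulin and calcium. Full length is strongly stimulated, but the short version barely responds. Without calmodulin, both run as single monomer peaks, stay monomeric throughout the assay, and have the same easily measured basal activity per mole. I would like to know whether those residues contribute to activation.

Your short kinase has normal basal activity and stays monomeric by itself. Mixing can mislead when a truncation needs its partner to prevent aggregation from the moment it is made. Such a protein may bind the partner yet be active only if the two are co-expressed. Yours has survived being made alone, so carry on mixing. Titrate calmodulin against equal concentrations of both kinases at saturating calcium, and compare initial rates. Recovery at high calmodulin points to weaker binding, while a lower plateau means the deleted residues contribute to activation itself.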